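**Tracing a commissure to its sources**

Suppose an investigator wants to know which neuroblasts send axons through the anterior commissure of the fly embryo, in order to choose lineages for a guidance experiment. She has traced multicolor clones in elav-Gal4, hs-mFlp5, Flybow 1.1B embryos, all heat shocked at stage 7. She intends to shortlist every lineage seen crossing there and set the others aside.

Her shortlist could exclude real contributors. Recombination seems to take place in delaminated neuroblasts, commonly after one division, so early heating undersamples late lineages and often leaves first-born axons unmarked. She should draw early lineages from embryos shocked at stages 5–8 and late lineages from different embryos shocked at stage 11. Because this timing is inferred, she should verify coverage by counting lineages in each group. Before ruling out any lineage, she must consult its dye-labeled reference for missing projections, or label it from the neuroectoderm with DiI.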